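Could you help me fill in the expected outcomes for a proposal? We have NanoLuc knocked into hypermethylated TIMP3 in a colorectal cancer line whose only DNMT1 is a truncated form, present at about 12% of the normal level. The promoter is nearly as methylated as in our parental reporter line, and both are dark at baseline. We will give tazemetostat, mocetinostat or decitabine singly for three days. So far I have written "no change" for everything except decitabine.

Change the tazemetostat and mocetinostat entries for the mutant to "roughly tenfold induction or more, with methylation unchanged." For decitabine, predict stronger induction accompanied by demethylation. Keep your expectation of weak histone-drug responses for the parental cells.

Your methylation data cannot show that silencing is intact. DNMT1 also helps bring EZH2 and HDAC1/2 to chromatin, and a little truncated protein probably does this badly, leaving TIMP3 quiet but primed.

I would propose three experiments.

1. Titrate each drug in both lines for 72 hours, centering tazemetostat on 1 µM and mocetinostat on 300 nM. Express the results as treated over vehicle signal within each line.
2. Bisulfite-sequence the promoter from matched cultures.
3. Measure several methylated genes by qPCR and perform promoter ChIP. Expect H3K27me3 loss with tazemetostat and H3K27ac gain with mocetinostat, both larger in the mutant.

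Label the fold change as an estimate, since it varies by locus and rests on a single allele and cell background. Restoring full-length DNMT1 would probe the proposed mechanism.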